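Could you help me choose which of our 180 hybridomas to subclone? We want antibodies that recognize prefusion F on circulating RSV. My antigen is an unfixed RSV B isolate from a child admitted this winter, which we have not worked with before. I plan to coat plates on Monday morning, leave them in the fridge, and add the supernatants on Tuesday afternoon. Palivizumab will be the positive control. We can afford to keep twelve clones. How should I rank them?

Coat on Tuesday instead, for one to two hours at a controlled 20 °C, and screen immediately. Many clinical isolates are less stable at 4 °C, and a day there can remove much of their prefusion F, making the clones you want look weak. Palivizumab would not warn you, because it binds both conformations. The short coat is an untested starting point, so confirm good binding of a prefusion-specific antibody such as AM22 on each plate. Then shortlist clones by background-subtracted signal and check their conformational specificity separately.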